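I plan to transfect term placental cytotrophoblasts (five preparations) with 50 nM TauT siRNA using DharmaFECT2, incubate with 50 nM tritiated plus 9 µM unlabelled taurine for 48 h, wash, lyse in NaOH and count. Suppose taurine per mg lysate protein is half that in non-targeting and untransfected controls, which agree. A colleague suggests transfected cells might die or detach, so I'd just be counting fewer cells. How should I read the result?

Let's follow a cell that detaches. The wash removes its tritium and its protein together, so if we lose half the cells, we halve both numerator and denominator. Taurine per mg stays put.

To get a false halving, we need protein that stays behind without holding taurine. DharmaFECT2 could leave leaky cells attached, and NaOH will dissolve those along with any serum protein on the plastic. But that material would have to make up about half the lysate protein, specifically in the TauT wells. Our non-targeting wells saw the same lipid, RNA load and plastic, and they match untransfected cells. Sequence-specific damage on that scale is unlikely, and we'd see it in the monolayer or the protein yields.

What about washing? A hypotonic wash can release taurine through volume-sensitive channels, but quick, cold, isotonic washes lose little. Likewise, NaOH can affect scintillation counting, but every sample gets the same amount.

So we read this as knockdown cells accumulating about half as much labelled taurine per unit of cell protein, as expected from reduced TauT activity. Fewer cells doesn't explain it, and protein per well will show your colleague whether any were lost. After 48 h, we should call it net accumulation, since it reflects both uptake and efflux.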